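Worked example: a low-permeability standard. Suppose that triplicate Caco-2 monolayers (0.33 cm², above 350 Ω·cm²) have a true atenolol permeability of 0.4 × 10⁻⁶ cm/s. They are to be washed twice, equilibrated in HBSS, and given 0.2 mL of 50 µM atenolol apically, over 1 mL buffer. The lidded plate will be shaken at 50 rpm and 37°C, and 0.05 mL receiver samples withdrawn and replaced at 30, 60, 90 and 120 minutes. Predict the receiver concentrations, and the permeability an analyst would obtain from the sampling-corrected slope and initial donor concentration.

I'll start with the transport rate, which is permeability times area times donor concentration. Since 50 µM is 50 nmol/cm³, I get 0.4 × 10⁻⁶ × 0.33 × 50, or 6.6 × 10⁻⁶ nmol/s. That delivers about 11.9 pmol every 30 minutes and 47.5 pmol over two hours.

Does the driving gradient hold? The donor starts with 10,000 pmol, so it loses under 0.5%, and the receiver stays below 0.1% of the donor concentration. Atenolol is hydrophilic, with little tendency to bind plastic, accumulate in cells or be metabolised, so I can treat the flux as constant.

I also wonder whether 50 rpm leaves a significant unstirred layer. Even a millimetre of still water would have a permeability of roughly 70 × 10⁻⁶ cm/s, adding less than 1% to the resistance of this monolayer. That is negligible.

Then there is whether the analyst can measure so little. The first sample contains about 3 ng/mL in 50 µL. That would be difficult by ordinary UV detection but is within routine LC-MS/MS range, so it determines the choice of assay without changing the prediction.

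Each withdrawal removes 5% of the receiver contents, so each new reading is 95% of the previous one plus 11.9 nM. I therefore predict about 11.9, 23.2, 33.9 and 44.1 nM at 30, 60, 90 and 120 minutes. Adding back what was withdrawn gives cumulative amounts of 11.9, 23.8, 35.6 and 47.5 pmol, with a slope of 0.396 pmol/min. Converting to seconds and dividing by the area and initial donor concentration, the analyst obtains 0.40 × 10⁻⁶ cm/s, essentially the true value.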